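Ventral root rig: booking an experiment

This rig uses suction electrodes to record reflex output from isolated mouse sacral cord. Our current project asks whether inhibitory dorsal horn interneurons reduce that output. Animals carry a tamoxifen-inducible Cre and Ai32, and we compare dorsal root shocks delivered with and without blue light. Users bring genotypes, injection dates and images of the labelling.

1. Book at least three weeks after tamoxifen. At one week, fluorescent cells may barely depolarize, so an unchanged reflex proves nothing.

2. Plot labelled cells' peak photocurrent (−70 mV, 500 ms light) against days since injection, because our default wait derives from just one line. Match the chosen delay across groups.

3. Check spiking from rest at 0.1, 2 and 10 Hz under this rig's lamp. Even lifelong expression can leave cells unable to follow trains.

4. Test reflexes only at a verified rate, so that illumination actually recruits the interneurons.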